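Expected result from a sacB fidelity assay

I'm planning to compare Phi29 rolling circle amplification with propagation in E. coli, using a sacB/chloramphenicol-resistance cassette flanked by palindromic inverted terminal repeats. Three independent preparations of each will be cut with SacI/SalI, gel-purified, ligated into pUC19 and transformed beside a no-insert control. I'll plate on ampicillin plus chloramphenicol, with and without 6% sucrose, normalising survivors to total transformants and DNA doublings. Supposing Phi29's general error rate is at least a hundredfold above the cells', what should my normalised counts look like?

The obvious expectation is many more sucrose survivors from the Phi29 DNA. Functional sacB kills E. coli on sucrose, so survivors mostly carry an inactivated copy, and their frequency per doubling follows the error rate of whatever copied it.

The palindromic repeats might give you pause, since hairpins can stall replication and promote deletions, particularly in cells. To undo the comparison, though, they would have to inactivate sacB often enough in E. coli to close a hundredfold gap. Their instability is mainly local, whereas the reporter is roughly 1.4 kb of ordinary coding sequence. A change confined to a repeat leaves sacB lethal and isn't scored. A large deletion reaching into the cassette would usually be lost when you purify the correctly sized SacI/SalI fragment or select on chloramphenicol. That leaves the repeats little opportunity to affect your counts.

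The straightforward expectation therefore holds. The no-insert control should be essentially blank, the cell-propagated DNA should give very few sucrose-resistant colonies per transformant, and all three Phi29 preparations should give clearly more. After normalising for doublings, expect Phi29 to be higher by roughly two orders of magnitude or more, with the exact ratio depending on the kinds of mutation each makes. If the cellular counts sit at the assay's background, report that ratio as a lower bound.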